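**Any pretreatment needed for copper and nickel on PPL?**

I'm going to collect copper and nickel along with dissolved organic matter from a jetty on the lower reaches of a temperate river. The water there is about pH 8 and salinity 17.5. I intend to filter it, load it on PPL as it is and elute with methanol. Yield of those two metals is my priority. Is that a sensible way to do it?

The metal in a PPL extract is the portion that the sorbent retains during loading, and that portion depends on pH. In fresh temperate river water, loading at natural pH gives only about half the copper and nickel obtained at pH 2. At salinity 17.5, however, you have mid-estuarine water, where natural pH recovers as much of these two metals or more. Acid would gain you nothing. Filter, load the water unadjusted and elute as planned, with your usual blanks, and report copper and nickel extractable at natural pH.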